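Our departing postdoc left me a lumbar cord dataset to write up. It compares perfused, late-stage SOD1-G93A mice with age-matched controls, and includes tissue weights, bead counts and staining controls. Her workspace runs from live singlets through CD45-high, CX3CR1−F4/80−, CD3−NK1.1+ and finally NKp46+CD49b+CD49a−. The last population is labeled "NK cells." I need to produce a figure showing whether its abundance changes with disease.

Can I keep her label? It depends on what could reach that final gate.

I would worry if the definition were simply CD45+CD3−NK1.1+. Once these mice develop symptoms, NK1.1 can appear on cord microglia and on F4/80+ myeloid cells with high CD45. Higher Klrb1c transcription in the microglia suggests they produce the protein themselves. With that short definition, even beautifully controlled staining could show an increase that owed nothing to innate lymphocytes. The literature is mixed on this, and anyone using the short gate should backgate onto CD45 versus CX3CR1 to see whether it applies.

Her hierarchy, however, removes CX3CR1+ and F4/80+ cells before it considers NK1.1. It then demands NKp46 and CD49b, and sets aside CD49a+ cells. The cells I would worry about are already gone, so I can keep the label and do a routine write-up.

First, I'll inspect compensation and acquisition stability, as I would for any inherited files. Second, I'll confirm that her boundaries agree with the staining controls and were applied consistently. Third, I'll export final-gate events and bead events for every animal.

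Fourth, I'll multiply each event count by the ratio of beads added to beads recorded, divide by the fraction of the suspension stained, and divide again by tissue weight. That yields recovered NK cells per milligram. Fifth, I'll list the raw event numbers alongside, since rare populations give noisy estimates. Sixth, I'll graph individual mice and estimate the group difference with a confidence interval.

Whichever way it comes out, I'll describe it as a result about NK cells in lumbar cord and put her gating sequence in the legend.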